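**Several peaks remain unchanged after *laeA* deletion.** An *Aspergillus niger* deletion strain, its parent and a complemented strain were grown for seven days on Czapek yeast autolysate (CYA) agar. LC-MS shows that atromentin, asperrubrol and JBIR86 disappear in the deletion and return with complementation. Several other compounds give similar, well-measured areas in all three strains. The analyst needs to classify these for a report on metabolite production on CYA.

Report the unchanged compounds as not requiring LaeA on CYA, and proceed without repeating the cultures. Persistent peaks can mislead when dependence is judged only on yeast extract sucrose agar, which lets mutants make some compounds that need LaeA elsewhere. These cultures were grown on CYA, and the three compounds subject to that bypass disappeared as expected. The ordinary reading therefore holds. Divide each mean mutant area by the mean parent area, give the variation among replicates, and state the medium and incubation time beside the conclusion.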